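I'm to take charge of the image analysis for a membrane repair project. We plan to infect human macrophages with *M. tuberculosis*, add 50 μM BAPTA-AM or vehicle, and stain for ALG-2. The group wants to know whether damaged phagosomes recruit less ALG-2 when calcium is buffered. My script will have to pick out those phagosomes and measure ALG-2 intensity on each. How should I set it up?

Normally I'd build the mask from galectin-8, but that would leave me almost nothing to measure in the treated wells. In this infection, 50 μM BAPTA-AM wipes out galectin-8 recruitment without ending the damage. My script would discard the very phagosomes we care about, and their absence would look like protection.

Those phagosomes still take up the galectin-3 label, so I'll ask for both galectins alongside ALG-2. I'll segment bacterial compartments, select the galectin-3-positive ones using a single threshold, and measure background-subtracted ALG-2 within them. The vehicle wells get exactly the same rule. A mask combining both galectins would admit galectin-8-only compartments in controls alone and skew the comparison.

I expect a partial reduction in ALG-2 with BAPTA-AM. Because galectin-3 doesn't catch every damaged phagosome, I'll state that the measurement covers the galectin-3-positive population.

Galectin-8 will be exported as a separate calcium-dependent readout, and the repair comparison will run on galectin-3 masks throughout.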